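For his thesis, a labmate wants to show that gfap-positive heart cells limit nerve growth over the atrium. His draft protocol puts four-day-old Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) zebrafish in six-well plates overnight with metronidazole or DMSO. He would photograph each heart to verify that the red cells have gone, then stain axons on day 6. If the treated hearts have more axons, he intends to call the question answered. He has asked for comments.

The heart photographs would verify cell loss there but reveal nothing about losses elsewhere. This line also expresses nitroreductase in the central nervous system, which an overnight soak exposes to the drug. His conclusion therefore needs a design that singles out the heart.

Injecting metronidazole into the caudal vein removes the cardiac gfap-positive cells and raises cardiac axon counts much as a laser does. Retinal fluorescence stays level, though that observation comes from limited measurements, and the larvae may have been selected for it beforehand.

He should replace the soak with a day 4 injection of 10 mM metronidazole, guarded from light, and inject the controls with DMSO. He should photograph eyes as well as hearts, carrying forward only treated fish with diminished cardiac mCherry and retinal mCherry equal to controls.

He should also book the laser for day 5, ablating the same cells in fresh siblings and gfap-negative heart sites in their controls. Agreement shows that neither drug toxicity nor central ablation is needed. He should stain all four groups on day 6 and base the chapter on the increase that both methods produce.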